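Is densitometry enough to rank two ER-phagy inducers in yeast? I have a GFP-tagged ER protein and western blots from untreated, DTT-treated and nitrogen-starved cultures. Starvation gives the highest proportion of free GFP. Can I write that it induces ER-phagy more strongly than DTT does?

Not yet. DTT can inhibit the vacuolar proteases that liberate GFP, so a weaker band may conceal equal or greater ER-phagy. Compare time-matched samples using something independent of cleavage.

For fission yeast, use electron microscopy to count autophagosomes with enclosed membrane rings per cell in a fusion mutant such as *fsc1Δ*.

For budding yeast, DTT-driven uptake skips autophagosomes, so image delivery. Calculate background-corrected vacuolar GFP / whole-cell GFP, minus the untreated ratio, bearing in mind that this is pH-sensitive and unvalidated. Either treatment could come out ahead.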